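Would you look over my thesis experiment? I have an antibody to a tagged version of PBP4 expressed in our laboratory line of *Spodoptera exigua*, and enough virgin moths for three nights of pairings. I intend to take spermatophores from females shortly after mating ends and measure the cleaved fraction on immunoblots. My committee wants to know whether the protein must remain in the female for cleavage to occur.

Dissecting after a full mating is the standard approach, but it gives you only spermatophores formed against the female's tissues and secretions. However carefully you measure the cleaved fraction, you won't know whether she had to be there.

Split each night's pairs into two groups, with some to spare. Let one group mate naturally. In the other, gently withdraw the female five minutes from the onset of coupling. Leave the male alive and under observation, because he will finish the spermatophore outside her. Collect it only when he has finished.

Freeze both groups' completed spermatophores at an equal interval after coupling began, or the progress of cleavage over time will distort your comparison. Extract them the same way, and run virgin male accessory glands from your line as the reference before transfer.

Native PBP4 is cleaved even in externally completed spermatophores, and a male protease is the probable reason. How far cleavage goes there isn't established, so measure the fraction for your tagged version. If it is cleaved relative to the glands, tell your committee that her continued presence is unnecessary.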